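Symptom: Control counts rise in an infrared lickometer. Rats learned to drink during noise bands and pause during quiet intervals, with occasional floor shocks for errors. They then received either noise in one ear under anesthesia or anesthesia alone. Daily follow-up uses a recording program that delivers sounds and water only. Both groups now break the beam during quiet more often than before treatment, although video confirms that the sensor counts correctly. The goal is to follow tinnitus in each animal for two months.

Likely cause: The recording program omits the shock. Pausing extinguishes when licking has no consequence, whatever sensor counts it, and controls cross their old cutoff.

Fix: Run the final training program throughout follow-up in both groups. Sparse, mild punishment can hold controls steady while leaving tinnitus-like licking detectable.

- Use the weakest one-second current that moves each rat off the spout, usually 0.25–0.75 mA, and leave it fixed.
- Punish no more than half of quiet-interval licks, and none in the first two seconds.
- Stop at two shocks per preceding band and ten per session.
- Score each band against the upper limit of four stable baselines, looking for consistent elevation across weeks five to seven.

Existing data: Daily unshocked sessions cannot support diagnoses against baseline. Restoring shock now may steady the controls, but a new cohort gives a cleaner answer. If shock is unavailable, plan only two or three widely spaced tests, judged against the range of time-matched controls.

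Verify: Controls should remain within the cutoff, with drinking during sound unchanged. Support comes from awake males exposed in both ears, so your incidence may differ.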